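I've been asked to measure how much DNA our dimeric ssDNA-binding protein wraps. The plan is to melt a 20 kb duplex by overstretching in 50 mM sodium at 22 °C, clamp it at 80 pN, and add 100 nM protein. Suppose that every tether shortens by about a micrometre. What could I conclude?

I'd be assuming that the number of load-bearing elements stays fixed. Yet a stretched spring also retracts when a loose one beside it is hooked on and takes half the pull.

My loose spring is the peeled complement, which usually remains attached, and the dimer could be the hook. If so, I'd be crediting wrapping with what is really elastic recoil, and it would repeat nicely on every tether.

How much recoil? The extensible freely jointed chain gives about 0.60 nm/nt at 80 pN and 0.55 at 40 pN. Over 20,000 nucleotides, that difference is the entire micrometre. So I could conclude that the strands are probably being coupled, and I shouldn't quote a wrapped length per dimer. I'll prepare a tether with both beads on one strand, digest its partner, and repeat at 80 pN in the same buffer. If most of the shortening vanishes at comparable occupancy, it needed the second strand.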